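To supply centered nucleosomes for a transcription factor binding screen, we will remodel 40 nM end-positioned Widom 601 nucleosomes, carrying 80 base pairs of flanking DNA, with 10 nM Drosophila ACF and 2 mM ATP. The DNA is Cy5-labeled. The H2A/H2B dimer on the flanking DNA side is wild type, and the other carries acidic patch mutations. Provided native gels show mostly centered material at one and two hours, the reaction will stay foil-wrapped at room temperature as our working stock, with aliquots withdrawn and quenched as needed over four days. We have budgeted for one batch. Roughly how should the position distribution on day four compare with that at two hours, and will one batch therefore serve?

A centered band at both one and two hours could mean that we have reached a steady state, but we would see the same thing if ACF had died early, or if the nucleosomes were lingering near the middle on their way somewhere else. With symmetric nucleosomes we would happily assume the first, since ACF slows as the flank it draws from shortens, and opposing movements balance at about 40 base pairs per side.

That balance needs both directions to work equally well, though. ISWI sliding depends strongly on the acidic patch on the side where DNA enters. Our wild-type dimer supports movement onto the long flank, while the return movement relies on the mutant. We should therefore get quick centering, followed by slower steps past the center that are poorly reversed. Two gels an hour apart could easily miss that creep, especially as mobility changes little near the middle, and four days is 48 times our observation window.

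Could the reaction stop itself in time? Even at an assumed 100 ATP per minute per enzyme, we would use only 1 µM per minute, so 2 mM would last more than a day. ACF may lose activity sooner, but nothing tells us it will do so before appreciable drift. Nor would stopping late bring the nucleosomes back to the center.

The foil takes care of Cy5 bleaching, and spontaneous sliding should be slow in cold, low-salt buffer. Continued remodeling is the risk that matters, and keeping the reaction alive gains us nothing.

We expect the live stock to be less centered by day four, shifted toward the far end. That is likely rather than certain, and the extent depends on how long ACF survives. One batch should serve if we quench all of it with EDTA in excess over magnesium at two hours, with the planned gel showing it centered, and store it at 4 °C.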